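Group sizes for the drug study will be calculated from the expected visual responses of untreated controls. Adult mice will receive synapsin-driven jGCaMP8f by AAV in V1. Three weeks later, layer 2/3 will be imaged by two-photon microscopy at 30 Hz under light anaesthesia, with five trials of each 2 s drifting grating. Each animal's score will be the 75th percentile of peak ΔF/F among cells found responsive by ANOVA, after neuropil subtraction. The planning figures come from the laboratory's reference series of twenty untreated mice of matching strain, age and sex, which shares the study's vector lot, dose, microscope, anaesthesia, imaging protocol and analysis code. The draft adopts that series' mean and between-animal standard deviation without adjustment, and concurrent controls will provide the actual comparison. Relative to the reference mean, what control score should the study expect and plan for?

A peak ΔF/F score depends heavily on how it is measured, so my concern is whether anything would affect the new controls differently from the reference mice. The indicator binds calcium and therefore buffers the signal it reports, and prolonged strong expression can impair neurons. Those effects depend on dose and expression time. With the same vector lot, dose and imaging protocol, they should already be contained in the reference figures. Anaesthesia likewise changes cortical responses, but both series receive the same regimen.

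The fast decay of jGCaMP8f means that sampling at 30 Hz can miss the very top of a transient. Working in the other direction, taking peaks from only five trials and selecting cells by ANOVA can inflate amplitudes through noise. Neuropil subtraction also changes the score by altering the baseline. Any of these would matter if I were borrowing a number from another indicator or analysis pipeline. Here the microscope and code are shared, and I am predicting the same measured quantity, biases included. Correcting for them would introduce a mismatch.

What remains is sampling error and ordinary drift over time. Twenty mice give a standard error for the mean of about 0.22 between-animal standard deviations. The standard deviation itself is uncertain by roughly 16%, assuming reasonably normal scores, so the calculated power will be approximate. That is usual for planning figures, and neither uncertainty has a direction that would justify moving the expected mean. The variation is also measured between animals, which is the right level for choosing group sizes. Strain, age and sex match, and nothing given suggests drift. If a small shift did occur, concurrent controls would keep it from being mistaken for a drug effect.

I would expect the controls to score at the reference mean and would use that mean and standard deviation unadjusted, as drafted. I am confident that this is the best available estimate, while expecting the actual control average to land a little to one side of it.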